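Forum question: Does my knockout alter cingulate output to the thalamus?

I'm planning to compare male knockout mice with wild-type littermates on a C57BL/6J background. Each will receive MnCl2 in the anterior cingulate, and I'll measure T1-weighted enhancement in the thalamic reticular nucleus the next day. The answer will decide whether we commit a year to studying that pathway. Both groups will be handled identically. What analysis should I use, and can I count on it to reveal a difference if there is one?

Best answer: Most people would compare the groups at 24 h and assume that equal timing makes the test adequate. But in male C57BL/6J mice, the reticular nucleus enhances by 6 h and fades by 24 h. An early genotype difference could be gone when you look, and you would abandon the pathway for the wrong reason.

Scan both groups before injection and at 30 min, 6 h and 24 h. Register and intensity-normalize the images, then average a cube 0.3 mm wide in the nucleus on each side. Divide by the 30 min value. Compare genotypes at both delayed times, along with the change between them. Keep enhanced volume as a separate outcome, since it can hold while intensity drops.

Is this sure to work? No. The schedule captures early signal, but it hasn't been shown to beat other timings, and two delayed scans cannot locate a peak. Your knockout may also follow a different time course. Pilot all four scans in both genotypes, and base your commitment on the 6 h and 24 h comparisons together.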